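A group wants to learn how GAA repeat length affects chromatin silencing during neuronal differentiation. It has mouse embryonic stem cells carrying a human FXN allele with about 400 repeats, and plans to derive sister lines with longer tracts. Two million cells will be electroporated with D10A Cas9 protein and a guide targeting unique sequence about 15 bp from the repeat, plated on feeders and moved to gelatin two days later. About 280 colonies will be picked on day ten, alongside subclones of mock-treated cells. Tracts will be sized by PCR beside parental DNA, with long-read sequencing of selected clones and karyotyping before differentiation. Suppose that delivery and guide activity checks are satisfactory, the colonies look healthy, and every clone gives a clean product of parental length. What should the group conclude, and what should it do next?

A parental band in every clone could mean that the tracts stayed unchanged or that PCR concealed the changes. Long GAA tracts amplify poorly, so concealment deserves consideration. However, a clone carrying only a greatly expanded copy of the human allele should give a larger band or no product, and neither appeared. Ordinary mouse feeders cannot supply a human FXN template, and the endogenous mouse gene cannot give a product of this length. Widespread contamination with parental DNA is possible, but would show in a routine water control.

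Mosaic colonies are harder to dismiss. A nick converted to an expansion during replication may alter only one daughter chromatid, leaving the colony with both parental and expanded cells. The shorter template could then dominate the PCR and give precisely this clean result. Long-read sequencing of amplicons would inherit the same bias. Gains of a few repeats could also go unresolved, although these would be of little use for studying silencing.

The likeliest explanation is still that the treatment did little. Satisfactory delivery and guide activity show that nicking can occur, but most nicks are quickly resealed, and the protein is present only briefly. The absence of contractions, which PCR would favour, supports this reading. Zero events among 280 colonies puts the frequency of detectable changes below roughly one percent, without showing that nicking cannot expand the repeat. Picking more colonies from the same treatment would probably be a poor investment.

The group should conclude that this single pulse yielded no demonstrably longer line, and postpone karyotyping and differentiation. Before repeating the treatment, it should ask whether the dose or the kind of lesion was limiting. A double-strand break cannot be resealed as simply as a nick and might allow misaligned copying, although it might also collapse the tract. Which outcome prevails has been tested experimentally at this locus, giving a result that reasoning cannot supply. At long FXN repeats, nicking tends to change nothing, whereas one adjacent cut leaves most tracts intact and lengthens a few percent. The evidence is thin and laboratories' results are mixed, so the group must check it in its own cells.

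It should compare wild-type Cas9 with D10A and mock treatment, using the same guide, and screen about 200 to 300 colonies from the cut population by PCR. Candidates need long-read sequencing across the repeat and both flanks, since mosaicism and small cut-site indels are possible. Cut but unexpanded siblings should be kept as controls for the silencing experiment.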